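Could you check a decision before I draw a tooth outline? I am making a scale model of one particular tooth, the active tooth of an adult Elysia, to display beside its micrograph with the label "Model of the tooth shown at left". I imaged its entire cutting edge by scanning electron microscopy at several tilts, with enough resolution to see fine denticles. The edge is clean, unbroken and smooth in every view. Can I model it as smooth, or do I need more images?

Yes, model it as smooth. More imaging is needed when one tooth is taken to represent an animal or species, because an Elysia with a smooth active tooth may have denticles elsewhere, even on old descending teeth. Your model and label represent only the tooth you examined, so differences among its neighbours cannot affect their accuracy. You have already seen the whole intact edge from several angles at adequate resolution. Trace the best side view, use the tilted views to judge thickness and take the dimensions from the scale bar.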